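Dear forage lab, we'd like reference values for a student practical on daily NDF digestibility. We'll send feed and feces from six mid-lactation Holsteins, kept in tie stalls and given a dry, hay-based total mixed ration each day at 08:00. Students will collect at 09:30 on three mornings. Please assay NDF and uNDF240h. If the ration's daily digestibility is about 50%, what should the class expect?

Thanks for the details. All your collections share one position in the cows' day. Where a measurement oscillates daily, that builds in an offset which extra animals cannot dilute.

Here it is the fecal marker that oscillates, probably because gut contents advance unevenly. Ninety minutes after feeding it tends to be low, so your students may get something like 47–49% and mistake that for the daily value. The range is only a rough guide.

With your feeding routine, uNDF240h and calculated fiber digestibility are generally lowest for four hours after delivery and close to maximal at twelve. Please move collection to 16:00, the eight-hour mark, on all three days. Averaging samples from 20:00 and the following 08:00 should also bring you nearer the daily mean.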